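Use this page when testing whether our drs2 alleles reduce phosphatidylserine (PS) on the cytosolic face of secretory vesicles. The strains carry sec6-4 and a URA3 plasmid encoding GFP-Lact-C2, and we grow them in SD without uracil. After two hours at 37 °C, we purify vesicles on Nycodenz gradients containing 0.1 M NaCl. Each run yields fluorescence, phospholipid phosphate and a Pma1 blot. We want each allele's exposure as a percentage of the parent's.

The SD medium matters here, because it can leave PS-free vesicles about two-thirds as bright as normal ones. That level is provisional, so establish ours directly.

1. Include sec6-4 cho1Δ with the same plasmid in every run. It makes no PS and therefore defines zero exposure.

2. Grow every strain in the same SD with 1 mM ethanolamine. The cho1Δ cells need the supplement, and background varies with medium.

3. Determine fluorescence per phospholipid around the shift-dependent lipid peak containing Pma1, since this marks the vesicles.

4. Express the allele (r) and cho1Δ (b) as fractions of the parent, then report 100 × (r − b) / (1 − b). Raw ratios conceal losses. If b were 0.6, an allele reading 0.7 would retain only 25%. This assumes uniform background and a linear response.

5. Repeat independently, give error estimates and test against both controls, because subtraction amplifies noise. Overlapping controls make the assay uninformative.

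6. Assay total vesicle PS before blaming flipping, because a shortage also lowers exposure.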